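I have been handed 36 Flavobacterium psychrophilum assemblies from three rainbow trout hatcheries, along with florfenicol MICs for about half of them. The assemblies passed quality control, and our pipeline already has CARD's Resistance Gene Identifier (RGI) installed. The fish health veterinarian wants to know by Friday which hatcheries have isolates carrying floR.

My habit would be to run RGI and count the floR rows, but that could clear a hatchery wrongly. The default output holds only Perfect and Strict hits, and the bitscore cutoff for Strict can be so tight that a complete floR with 99% protein identity is classed as Loose and never printed. If one such variant dominates, I could count zero carriers from excellent assemblies.

So I will run `rgi main` with `--include_loose` and screen every category for at least 80% identity and 80–120% of reference length, checking that the alignment covers most of the reference. Those thresholds are unvalidated, so I will sort by identity and see whether they fall in a gap between convincing hits and background.

All 36 assemblies also go through ResFinder, with imperfect matches kept. An intact gene found by both tools counts as present, and I will settle disagreements by direct alignment. Then I will compare the calls with the MICs, since carriage does not guarantee resistance. Negatives will read "not detected", with versions and thresholds attached.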